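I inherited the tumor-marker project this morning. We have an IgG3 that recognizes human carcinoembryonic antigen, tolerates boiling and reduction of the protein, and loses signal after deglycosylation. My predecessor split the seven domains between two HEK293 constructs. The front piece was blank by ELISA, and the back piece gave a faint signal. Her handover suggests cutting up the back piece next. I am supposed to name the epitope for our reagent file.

I should order all seven domains, including those from the blank piece, and plate them alongside both pieces and the full antigen. Following only the faint signal could throw away the answer, because an antibody may ignore a large construct yet bind well to a domain inside it. Sharing HEK293 cells does not prevent that. Few antibodies are known to behave this way, so only the plate will tell me about ours.

I want two control antibodies per domain where available, and I will keep ours as IgG3, since switching to IgG1 could weaken it.

If a domain lights up, I have a lead. I will then need one mutant for every N-linked site in it, with no skipping of complex-type sites. Dividing each titration's area under the curve by the wild-type area will show which losses hurt.

What could still fool me? The fragment might offer a sugar that is dispensable in the whole molecule. I must therefore test full antigen carrying single and combined candidate knockouts, plus a domain deletion. Until then, the file says only "binds the isolated domain, probably contacting this glycan."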